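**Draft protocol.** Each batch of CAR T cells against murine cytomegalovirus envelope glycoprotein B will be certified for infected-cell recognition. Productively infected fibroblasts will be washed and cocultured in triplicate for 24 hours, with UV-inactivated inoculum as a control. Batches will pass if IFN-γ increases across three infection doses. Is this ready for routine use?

**Comments.** The pass mark rests on a measurement that takes in more than its intended object. Whatever else it captures is silently counted as the real thing. A tape around seaweed, for instance, also encloses any mussels among the shoots, and turns them into plant biomass.

This assay also captures responses to virions released during coculture, which neither washing nor the UV control accounts for. A batch that engages cells poorly could therefore pass.

Because free virions can themselves activate a glycoprotein B CAR, a dose response cannot certify cell recognition. Revise before running:

1. Add target-free wells of 50,000 T cells with purified virions, at zero and 0.5–8 infectious units per cell, for 24 hours.
2. Include irrelevant-CAR and non-transduced cells, and an anti-CD3/CD28 positive control.
3. Choose the coculture day by staining unpermeabilised targets.
4. Using a luciferase reporter strain, divide six-hour supernatant luciferase by that from infected wells without T cells. Pass batches only if this ratio exceeds that of non-transduced controls.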